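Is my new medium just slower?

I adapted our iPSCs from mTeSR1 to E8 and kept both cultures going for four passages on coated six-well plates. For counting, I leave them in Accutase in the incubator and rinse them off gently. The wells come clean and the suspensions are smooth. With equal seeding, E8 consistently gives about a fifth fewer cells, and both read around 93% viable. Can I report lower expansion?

Most people would divide viable cells collected by viable cells seeded, and that is right here. Good viability can conceal heavy losses when aggregates from a new medium are stirred in enzyme inside a bioreactor, probably because shear bursts cells before counting. Your cells are digested at rest on plates, so that concern does not apply.

Calculate fold expansion over equal intervals and report the difference with its variation across passages. Call it lower net expansion for this line under your conditions, since attachment, survival, and division all contribute.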